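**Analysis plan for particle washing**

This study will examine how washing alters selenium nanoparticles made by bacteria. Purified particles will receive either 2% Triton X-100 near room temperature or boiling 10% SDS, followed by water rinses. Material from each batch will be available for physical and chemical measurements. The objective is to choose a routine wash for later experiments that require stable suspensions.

Cap retention will not stand in for stability, since Triton removes less cap yet can aggregate particles more. Findings vary among laboratories, and for unknown reasons SDS yields either no significant diameter change or stepwise growth with cap loss, even within one strain.

We will therefore compare untreated particles with identically rinsed water-only, Triton and SDS portions. Diameter, polydispersity and zeta potential, supported by electron microscopy, will be analyzed separately from protein, carbohydrate and lipid per dry milligram. A detergent will be accepted if its stability measures are no worse than water's.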